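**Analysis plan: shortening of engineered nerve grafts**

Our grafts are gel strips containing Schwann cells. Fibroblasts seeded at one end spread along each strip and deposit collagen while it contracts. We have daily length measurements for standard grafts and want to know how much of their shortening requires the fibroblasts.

We will build matched strips without fibroblasts and confirm their absence from end to end. Immobilizing them would leave collagen production concentrated at the seeded end, which could distort the strip and exaggerate their importance. That concern comes from limited evidence in fly embryos, so we will check it by comparing shape, collagen distribution and shortening in immobilized and fibroblast-free strips. Only the latter will enter the dependence estimate, 1 − S(fibroblast-free)/S(standard), where S is the fraction of initial length lost over the same interval. Kinked or torn strips will be counted and analyzed separately.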